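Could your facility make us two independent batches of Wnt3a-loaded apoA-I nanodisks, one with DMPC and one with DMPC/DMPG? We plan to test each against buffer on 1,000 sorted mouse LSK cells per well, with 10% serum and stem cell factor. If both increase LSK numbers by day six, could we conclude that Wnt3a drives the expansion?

We can make them, but both batches would share a scaffold that your control lacks. An effect of the delivery system repeats just as faithfully as an effect of its contents. In fly neurons, two different gene-silencing RNAs can both activate the energy sensor AMPK regardless of their targets, possibly because both engage the silencing machinery. Your two batches could agree in the same way. You would know that the preparations expand cells, but would probably give Wnt3a too much credit.

Without any cargo, these disks can raise both total and absolute LSK counts, while β-catenin shows no detectable stabilization. The evidence comes from one laboratory and the mechanism is unknown, but HDL's suppression of progenitors in vivo is no guide here. We suggest ordering an empty partner for each batch. Match lipid and apoA-I doses, residual detergent and feeding, and keep your buffer wells. In each independent experiment, divide empty by buffer for the scaffold's contribution, and loaded by empty for Wnt3a's.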